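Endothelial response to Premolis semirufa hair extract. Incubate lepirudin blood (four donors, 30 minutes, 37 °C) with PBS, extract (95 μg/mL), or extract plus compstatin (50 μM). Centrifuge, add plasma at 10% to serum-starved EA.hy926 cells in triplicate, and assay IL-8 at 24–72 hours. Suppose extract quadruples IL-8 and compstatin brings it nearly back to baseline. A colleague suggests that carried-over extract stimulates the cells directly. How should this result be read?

Let's start by following the extract through the experiment. Centrifugation leaves its soluble components in the plasma, so after tenfold dilution we could have roughly 10 to 17 μg/mL on the cells, depending on how it distributes in blood. That is enough to take our colleague's suggestion seriously, particularly over one to three days.

Now we put the two extract arms side by side. Both carry over the same amount of extract, but one also contains compstatin, which binds C3 and blocks its cleavage by the convertases. If the extract stimulated the cells independently of complement, IL-8 should stay high in both. Instead, if we call baseline one, we go from four to nearly one. Direct stimulation alone can account for little more than that small remainder. The same argument covers any contaminant acting directly on the endothelium.

Could carried-over compstatin simply be silencing the cells? We would have roughly 5 to 9 μM in the wells, and it would need to suppress nearly all the induced IL-8 through some unrelated action. That is unlikely for a selective C3-binding peptide at this dose. It could keep inhibiting complement in the wells, though, so we cannot say that all the relevant activation happened during the 30 minutes in blood. Nor can we exclude the extract cooperating with a complement-derived signal, but that would still be a complement-dependent response.

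So we should read this as the extract driving endothelial IL-8 production largely through complement activation, with carried-over extract insufficient by itself to explain it. The immediate stimulus could be complement products or mediators that they release from blood cells, and this design does not distinguish those routes. Adding extract alone to the cells would measure any small direct contribution, but the main conclusion does not depend on it.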